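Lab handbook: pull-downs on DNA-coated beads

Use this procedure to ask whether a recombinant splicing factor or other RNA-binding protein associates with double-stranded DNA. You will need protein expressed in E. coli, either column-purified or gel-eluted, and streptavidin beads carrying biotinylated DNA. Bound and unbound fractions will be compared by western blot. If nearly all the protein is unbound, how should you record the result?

The bound fraction contains whatever protein can grip the DNA, and your input may arrive carrying bacterial RNA. Survival of that RNA through SDS purification, and its masking of DNA binding, are known from coilin and its gel shifts. For other proteins on beads, exclude the possibility as follows.

1. Unless the stock is proven RNA-free, digest it before adding beads. Start with 0.5 units RNase A and 20 units RNase T1 per 500 ng protein (37°C, 30 minutes), adjusting as needed.
2. Pull down a mock-digested portion in parallel to expose any effect of RNA.
3. Include DNA beads with enzymes only, because RNase A can bind DNA, and treated protein with bare beads to measure background.
4. Confirm solubility and absence of RNA on stained agarose, since digestion can precipitate protein or leave RNA. With digestion products removed, expect an A260/280 of roughly 0.5–0.7, or higher if DNA remains.
5. If digestion fails, try anion exchange or on-column 4–8 M urea washes with refolding, then repeat step 4.
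6. Record a negative only for material that passes those checks.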